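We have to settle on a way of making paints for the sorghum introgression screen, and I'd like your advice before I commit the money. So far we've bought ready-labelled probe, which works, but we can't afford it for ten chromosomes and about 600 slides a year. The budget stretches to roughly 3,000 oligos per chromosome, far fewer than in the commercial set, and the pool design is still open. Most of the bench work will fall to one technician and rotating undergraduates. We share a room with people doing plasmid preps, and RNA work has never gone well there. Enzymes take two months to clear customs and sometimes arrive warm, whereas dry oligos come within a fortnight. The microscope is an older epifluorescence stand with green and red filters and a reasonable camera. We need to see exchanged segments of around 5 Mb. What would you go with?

I'd go with cheap array pools, amplified by PCR with dye-labelled primers and brightened with labelled readout oligos. There are no RNA steps, the oligos arrive dry, and Taq tolerates shipping fairly well. Set reactions up away from the plasmid bench and column-purify in batches, so students only have to mix and hybridise.

Give each paint its own two 35 nt tails, one at each end, which double as primer sites. Order four 33 nt readouts: both tail sequences and both reverse complements, omitting the two bases beside the genomic segment. Both PCR strands bind the chromosome, so two readouts would cover only half the tails. Denature about 1 µl each of probe and 10 µM readout premix together in 20 µl of hybridisation mix, then hybridise overnight at 37°C. The readouts can pair in solution, but enough should still reach the tails.

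Don't spread the 3,000 oligos evenly. On a chromosome of about 70 Mb, that leaves only around 200 scattered across a 5 Mb segment, which may be too faint on your microscope. I'd put them in about 10 to 12 tight clusters of 250 to 300, each within a few hundred kb, spaced every 3 to 4 Mb along the recombining arms. You sacrifice the pericentromeric regions, where crossovers are rare, and locate breakpoints only to the nearest interval.

Have the readouts labelled at both ends with their primers' dye, either Alexa Fluor 488 or a red matching your filter. You can change colour assignments without rebuying pools. Put the more important target in red, where plant autofluorescence is usually less troublesome on spreads. Also check the design against both parental genomes: conserved oligos reveal exchanges between different chromosomes, but distinguishing donor from recipient at the same position requires parent-specific oligos. If the parents are too similar, use SNP markers for that.

The gain in sorghum is uncertain, so buy one chromosome first and compare zero, two and four readouts with your commercial probe on a known small exchange, at identical exposure. If it's dim, add a branching oligo layer to recruit more readouts.

If PCR is unreliable, use unlabelled single-stranded pools directly, with just the two readouts complementary to their tails. These need costlier synthesis at a usable scale, so get a quote with a guaranteed yield. At a starting estimate of 10 to 20 pmol per paint per slide, 600 two-colour slides use 12 to 24 nmol a year in total.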